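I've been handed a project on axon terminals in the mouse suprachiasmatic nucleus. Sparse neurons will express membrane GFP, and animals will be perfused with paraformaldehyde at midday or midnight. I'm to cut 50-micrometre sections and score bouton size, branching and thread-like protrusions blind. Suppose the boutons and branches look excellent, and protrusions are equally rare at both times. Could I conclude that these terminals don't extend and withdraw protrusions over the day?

That would be an argument from absence, made in material that has been through a lot since it was alive. If a procedure selectively loses one kind of structure, different specimens end up looking alike. The thinnest membrane processes are plausible casualties, probably being harder to stabilise, and the quality of thicker ones gives no assurance about them.

So my excellent boutons wouldn't validate my protrusion counts. Perfusion might lower both groups towards zero, and I would be calling a changing terminal static. All I could claim is that few protrusions were visible after fixation.

The reason for my doubt is that fly s-LNv clock terminals bear many filopodia in life and lose them when fixed, despite keeping their shape. They need to be counted in fresh, unfixed brains. Mouse terminals may behave differently, so I'll prepare acute slices at both times and image native GFP promptly in oxygenated artificial cerebrospinal fluid. I'll match bath temperature and reporter expression, either of which might affect remodelling. Then I'll fix the slices and recount the same terminals. This won't reproduce perfusion exactly, but it should reveal whether fixative removes protrusions. If it does, I'll base the day and night comparison on living slices.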